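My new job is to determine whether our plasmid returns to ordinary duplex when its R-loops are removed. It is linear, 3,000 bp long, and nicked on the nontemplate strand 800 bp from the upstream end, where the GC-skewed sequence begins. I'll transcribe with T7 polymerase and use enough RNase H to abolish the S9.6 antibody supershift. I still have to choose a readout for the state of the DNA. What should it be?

Incomplete digestion is the first thing anyone would ask about, and the supershift criterion answers it. The harder matter is that I have two separated partners, one free to wander. A strand can become paired without rejoining its original mate, so an assay that merely asks whether it is paired can mistake folding for reunion.

Bisulfite footprinting of the nontemplate strand would be my habit, and it has just that weakness. Starting from the nick, this strand often peels back and pairs internally, probably forming hairpins. Its footprint can disappear after RNase H while a structure remains. I would declare the duplex restored with the template still uncovered.

So I need to interrogate the template, where losing the RNA can leave a gap of roughly 100–200 nucleotides. I'll add S1 along with RNase H, to catch even brief gaps, at a dose that scarcely cuts nicked, untranscribed DNA. Unnicked and untranscribed samples and each enzyme alone will run alongside. If the duplex fails to close promptly, RNase H should increase breakage, producing a defined 800 bp piece ending at the nick and a downstream smear around 2,000–2,100 bp.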